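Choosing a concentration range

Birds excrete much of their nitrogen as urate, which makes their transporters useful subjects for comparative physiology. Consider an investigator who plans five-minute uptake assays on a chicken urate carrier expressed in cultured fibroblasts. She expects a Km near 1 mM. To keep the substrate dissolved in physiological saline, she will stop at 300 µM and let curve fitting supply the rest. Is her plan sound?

It is not, because doses so far below Km reveal little beyond Vmax/Km. Millimolar urate dissolves at pH 10, which human and mouse SVCT1 in HEK293 cells tolerate for five minutes. An avian carrier in fibroblasts may not, so she should compare background-corrected tracer uptake at pH 7.4 and pH 10 with equal sodium.

Similar rates in intact cells justify an alkaline concentration series. Its constants must be reported for pH 10, as an unchanged ratio can conceal a changed Km. Failing that test, she should report uptake rate per unit concentration at neutral pH.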